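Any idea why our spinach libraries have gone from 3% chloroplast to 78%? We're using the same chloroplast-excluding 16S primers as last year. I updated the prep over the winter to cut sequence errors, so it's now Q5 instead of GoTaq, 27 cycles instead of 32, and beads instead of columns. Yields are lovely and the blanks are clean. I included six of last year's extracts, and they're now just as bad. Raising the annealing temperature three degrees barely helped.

It's almost certainly the Q5. Chloroplast-excluding primers such as 799F rely on mismatches near the 3' end, which stall Taq. Q5's proofreading activity removes those bases and extends the trimmed primer, so chloroplast amplifies well. That explains why the old extracts now fail and hotter annealing barely helps. This may not happen with every primer and proofreading mix, so confirm it with the comparison below before remaking everything.

The surest fix is to return to GoTaq at last year's annealing temperature for the 16S reaction. Keep the beads, stay at 27 cycles if yields allow, and use Q5 for any separate indexing PCR. Denoising will handle most Taq errors.

If you want Q5 throughout, order the discriminating primer with a phosphorothioate bond between the last two 3' bases, which is usually enough to block trimming. Compare GoTaq, Q5, and Q5 with protected primers on your six old extracts and a mock community, keeping cycles and cleanup identical. Shallow sequencing is enough. Expect lower yields when it works, since most of your current product is spinach. If chloroplast persists, add a plastid PNA blocker that binds within your amplicon.

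If the columns were part of a gel extraction, check your mitochondrial reads too, since a standard bead cleanup retains the larger mitochondrial band. I'd remake any libraries you need to compare with last year's using the original protocol, as primer trimming can also change which bacteria amplify.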